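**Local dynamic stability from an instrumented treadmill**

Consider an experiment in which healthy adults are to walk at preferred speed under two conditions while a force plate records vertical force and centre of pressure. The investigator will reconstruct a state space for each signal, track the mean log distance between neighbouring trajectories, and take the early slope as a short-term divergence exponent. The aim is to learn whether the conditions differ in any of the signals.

Plot each signal's curve until it flattens, for several participants, before deciding where to fit. With unfiltered, stride-normalised data in five dimensions and delays chosen by mutual information, vertical force rises rapidly for about 0.5–0.75 stride, side-to-side centre of pressure for 1.5–2 strides, and fore-aft centre of pressure for longer. If gradual wandering along the belt is what extends the last of these, its slope would partly reflect position keeping. A customary step or stride window thus samples unlike portions of the three curves, and the slope depends heavily on that choice.

Draw both customary fits on the plots. Accept one only when it lies within every rise and tolerates modest changes in length. Otherwise, give each signal its own window or fit from 10% to 90% of the curve's maximum, which is practical but should not be presumed more repeatable. Because units displace a log curve, one provisional convention measures those percentages from starting value to maximum and uses their first crossings.

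For this experiment, fit each rise separately, state the limits and curve length, and report whether the condition effect also holds with the conventional window.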